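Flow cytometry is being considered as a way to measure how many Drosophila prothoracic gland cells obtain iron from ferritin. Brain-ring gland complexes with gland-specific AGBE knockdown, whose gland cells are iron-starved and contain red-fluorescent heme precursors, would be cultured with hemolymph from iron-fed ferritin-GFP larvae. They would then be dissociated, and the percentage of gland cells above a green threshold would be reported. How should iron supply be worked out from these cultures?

Measure the loss of red fluorescence in intact glands before dissociating them, and do not equate the green percentage with iron supply.

To see why, let a cell take in T tagged and U untagged ferritin particles, each holding n iron atoms. If each tagged particle contributes g units of light, then iron received = n(T + U), while green signal = gT. A signal below threshold limits gT but does not fix the iron received. Either little label per iron atom or entry of only untagged particles could hide delivery, though both explanations are conjecture.

The mismatch itself is real. In cultured AGBE-knockdown glands, this hemolymph substantially lowers red while leaving no GFP detectable by imaging or western blot. If the cytometer also sees none, it will count rescued cells as unsupplied. Because heme precursors accumulate when iron is short, their decline provides a readout independent of the tag.

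1. Raise Fer1HCH-G188/+ donors on either 1 mM ferric ammonium citrate or 120 µM BPS, an iron chelator.
2. Culture the complexes for 24–48 hours at 25 °C, using 100 µl hemolymph per 1 ml Schneider's medium with 10% fetal bovine serum.
3. Include medium alone as the baseline and fat bodies secreting transferrin-1-GFP as the positive control.
4. Image both colors, subtract background, and calculate rescue = 1 − (treated red/baseline red).
5. If only the fat bodies rescue, check hemolymph dose and iron loading. If they fail too, repair the assay.
6. If red falls without green, test 1 mM ferric ammonium citrate alone, which does not rescue these cultures. Also test hemolymph from iron-fed transferrin-1 knockdown donors, which retains nearly full activity, and confirm that their fat bodies no longer rescue.
7. Measure gland iron, since red can fade for other reasons. Feeding the iron-free hormone 20-hydroxyecdysone reduces it in glands lacking the trafficking protein Evi5.
8. Try removing ferritin from the transferrin-depleted hemolymph, and compare purified iron-loaded and iron-free ferritin to see whether it suffices alone.

Report rescue and iron gain as your measures of supply, and attribute them to ferritin if its removal stops the rescue.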